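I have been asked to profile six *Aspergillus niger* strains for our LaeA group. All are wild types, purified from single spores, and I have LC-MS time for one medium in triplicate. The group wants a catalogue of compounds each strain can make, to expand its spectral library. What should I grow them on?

Mixed cultures would be the obvious worry, but single-spore purification deals with that.

I would normally choose yeast extract sucrose (YES) agar for its abundant production. Is one lavish condition a problem? It can be, because plenty may conceal what an organism would otherwise need. Mutants lacking LaeA still make asperrubrol, atromentin and JBIR86 on YES, so a dependence test belongs on Czapek yeast autolysate agar. But that error needs a claim about requirements, and I have neither a mutant nor such a claim. Every compound detected is a valid entry, however its pathway was switched on.

YES it is, then. I will incubate for seven days at 25 °C in darkness, extract three plugs per plate with ethyl acetate, dichloromethane and methanol, dry, redissolve in methanol, and list what each strain makes.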